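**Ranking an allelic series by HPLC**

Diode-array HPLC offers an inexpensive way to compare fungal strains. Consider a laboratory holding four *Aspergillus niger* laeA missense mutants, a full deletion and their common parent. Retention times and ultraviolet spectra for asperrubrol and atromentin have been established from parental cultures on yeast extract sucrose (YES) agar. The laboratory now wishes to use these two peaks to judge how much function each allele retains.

A peak can report LaeA function only where its production requires LaeA. On YES, even a deletion makes asperrubrol and atromentin, as well as JBIR86, so an inactive allele can appear functional whatever detector is used. The mechanism of this bypass is unknown. Czapek yeast autolysate (CYA) agar exposes the requirement while supporting nearly as many compounds, and it is therefore the appropriate medium.

Begin with the parent and deletion on CYA, confirming that the first produces both markers and the second loses them. This check matters because the pattern is documented in only one lineage. Next, culture all six strains in replicate for seven days at 25 °C without light. Extract three plugs per plate in ethyl acetate, dichloromethane and methanol, dry, and reconstitute in methanol. Divide each strain's mean peak area by the parent's, using the deletion as the baseline for complete loss.

Rank the markers separately, since a missense allele may preserve one product while losing another. Verify defects by complementation, record culture pH, and state that the ranking applies to CYA.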